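A faint blot band from mutant worms seems to mean less protein. Yet without detergent, the spin that clears debris also pellets membrane-bound protein, sometimes more in the mutant. The protein may simply have gone out with the pellet.

Similarly, a brain scan can look sound when head motion is averaged only over frames that survived cleaning, although its results still depend on how many were deleted. Both readings ignore the discards.

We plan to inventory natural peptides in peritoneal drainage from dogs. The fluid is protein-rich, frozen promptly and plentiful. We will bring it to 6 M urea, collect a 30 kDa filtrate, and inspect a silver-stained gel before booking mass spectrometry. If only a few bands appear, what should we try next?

This inventory also follows a step that throws material away, and such steps can take a selected share of the target with them.

| Role | Worms | Scans | Drainage |
|---|---|---|---|
| Removal | Spin | Frame deletion | Filtration |
| Examined | Supernatant | Remaining frames | Filtrate |
| Overlooked | Pelleted protein | Data loss | Possibly bound peptides |

Suspect, therefore, that the gel understates the fluid's variety. The scans match only in logic, since corrupted frames are meant to stay out, while we want our peptides back.

Try re-extraction first. In wound fluid, urea alone recovers peptides poorly, and 0.05% RapiGest or 0.1% trifluoroacetic acid increases bands and identifications, probably by loosening binding. Canine drainage needs its own test. Incubate matched aliquots for 30 minutes in urea alone and with each additive, then filter identically. A richer lane would implicate extraction. Select the final buffer by unique peptide count, because protein counts can hide the difference.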